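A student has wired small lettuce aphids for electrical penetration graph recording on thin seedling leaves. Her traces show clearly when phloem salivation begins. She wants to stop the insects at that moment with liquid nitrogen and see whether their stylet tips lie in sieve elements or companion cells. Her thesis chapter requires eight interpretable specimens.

**1. The obvious approach is to pour nitrogen on the aphid, but this often spoils the specimen. Why?**

The stream tends to throw the insect off the leaf, withdrawing its stylets. The tissue freezes, but the tips that would have identified the cell are gone.

**2. What should she do instead?**

She should use the blade as a shield. With leaf and wire fastened to the same holder, she lets the aphid settle on the underside and rotates it to hang beneath. When salivation appears, she pours on the upper face with the recorder running. She adds powdered dry ice at once and transfers the frozen leaf to 95% ethanol at −78.5 °C to begin processing.

**3. How many attempts should she schedule, and how firm is that number?**

She needs at least 16 to 24, plus extras for failed dissections, because half to two thirds will still lack stylets. That estimate reflects practical experience with melon leaves, and the gain over direct pouring is unmeasured. A small pilot on lettuce will let her adjust it.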